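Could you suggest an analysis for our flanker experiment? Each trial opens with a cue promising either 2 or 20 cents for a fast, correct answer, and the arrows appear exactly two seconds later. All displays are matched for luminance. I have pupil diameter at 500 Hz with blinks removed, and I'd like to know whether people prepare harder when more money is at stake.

Measure how fast the pupil is widening as the arrows arrive. For each person and reward level, average the traces and keep −700 to +300 ms around arrow onset. With diameter p and time t in seconds, compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Compare slopes within participants; steeper suggests more preparation.

Effort seems to arrive just in time and the pupil lags, so mean diameter against a pre-cue baseline can miss a reward effect entirely. This window rests on limited evidence, so check that modest shifts preserve the effect's direction.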